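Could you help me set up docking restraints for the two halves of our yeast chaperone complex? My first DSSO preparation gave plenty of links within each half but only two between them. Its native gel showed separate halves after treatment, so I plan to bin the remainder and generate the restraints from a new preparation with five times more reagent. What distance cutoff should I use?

Use about 26 Å between alpha carbons, but first establish whether your existing links came from assembled chaperone. DSSO-treated complexes can split during native electrophoresis while remaining whole in solution. Run the remainder and untreated protein at similar concentrations through one size-exclusion column in physiological buffer. If their peaks match, digest that peak for your restraints. Otherwise, keep any well-resolved intact fractions, and start over only if too little remains. Two links may be all that a small or lysine-poor interface offers, and extra reagent cannot supply missing residues.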